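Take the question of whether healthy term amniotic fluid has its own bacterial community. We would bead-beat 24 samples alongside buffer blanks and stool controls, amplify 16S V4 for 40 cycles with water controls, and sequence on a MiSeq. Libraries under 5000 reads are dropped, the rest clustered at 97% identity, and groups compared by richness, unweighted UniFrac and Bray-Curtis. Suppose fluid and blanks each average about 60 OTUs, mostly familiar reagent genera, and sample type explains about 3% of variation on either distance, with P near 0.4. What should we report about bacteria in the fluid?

The telling detail is that the blanks yield as many OTUs as the fluid, mostly from reagent genera. After 40 cycles, even trace DNA makes a library, so we might wonder whether a few real residents are hidden beneath that background.

Bray-Curtis could overlook them, because it is driven by abundant sequences. Richness and unweighted UniFrac, however, count a rare OTU as present just as they do a common one, so a recurring set of fluid-specific lineages should raise richness or separate the groups. Neither happens. Depth also limits what could hide: at 5000 reads, an organism making up 0.1% of a library should give about five reads. Since the competing template is only reagent traces, anything consistently missed would be scarcer than those traces. An occasional organism in an occasional sample remains possible, but that would fall well short of a characteristic community. Nor does the 3% suggest a weak signal, since with a few dozen libraries, random group labels explain roughly that much.

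We should therefore report that we found no evidence of a bacterial community in healthy term amniotic fluid distinguishable from background contamination. We would give the similar richness of about 60 OTUs, the predominance of reagent genera, and the effect size and P value for both distances, along with how many libraries in each group passed the read cutoff. Within the assay's detection limit, the fluid looks like a blank.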